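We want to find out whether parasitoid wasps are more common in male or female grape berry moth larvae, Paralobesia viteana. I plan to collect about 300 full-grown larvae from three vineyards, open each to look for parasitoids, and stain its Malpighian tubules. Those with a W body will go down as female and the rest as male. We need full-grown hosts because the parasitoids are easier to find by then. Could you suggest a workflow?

A female moth's W body does not always keep pace with the growth of her nuclei. In Lobesia botrana it is obvious in third instars, yet tiny in fifth instars, where some well-stained nuclei show none. Eupoecilia ambiguella, in the same family, retains one large body. Neither tells you what P. viteana will do, so check before calling any negative larva male. Missed females would carry their parasitism records into the male group and could blur or distort the comparison.

1. Before the main collection, dissect full-grown larvae until you have about 20 with ovaries and 20 with testes. This reference set matters more than anything else in the plan.

2. Fix their tubules briefly in Carnoy and stain with 1.5% lactic acetic orcein. If you can get third instars, prepare some with independently sexed controls of that stage, as a starting point for learning the body's appearance. They cannot stand in for the full-grown reference set.

3. Ask a colleague to code the slides. Score about 30 nuclei per larva, noting how many contain a body.

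4. Decode the slides and compare individuals. Rely on staining only if females and males separate cleanly. Include parasitised hosts in this check, since your calls must work for them too.

5. If the scores overlap, try assigning sex directly from testes or ovaries. You are opening every larva anyway. Parasitoids can damage or stunt host gonads, so record doubtful hosts as undetermined and keep their parasitism records.

6. For each vineyard, divide parasitised females by all females, and do likewise for males. Compare the sexes with vineyard included in the analysis. Report the undetermined hosts, and see whether assigning them all to either sex changes the conclusion.

Keep the full-grown larvae in your design, but collect the reference set first, and record gonads at every dissection until the stain has passed that test.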